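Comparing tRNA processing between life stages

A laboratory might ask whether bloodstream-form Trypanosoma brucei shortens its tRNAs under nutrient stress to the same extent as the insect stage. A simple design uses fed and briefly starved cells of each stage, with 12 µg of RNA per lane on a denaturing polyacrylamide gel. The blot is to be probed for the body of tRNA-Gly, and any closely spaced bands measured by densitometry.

Such a comparison depends on knowing which band retains the 3′ CCA. In starved insect-stage cells, almost all tRNAs are trimmed, and tailless tRNA-Thr runs above its intact form on 8% polyacrylamide with 7 M urea, despite being three nucleotides shorter. Length is therefore an unsafe guide, and the order for tRNA-Gly must be checked in each stage.

Begin by deacylating the RNA with mild alkali. Run it with and without adapter ligation, using a splint that requires complete CCA, and probe the body. Exclude precursors with leader and trailer probes, and exclude charged tRNA by confirming that the extra band survives deacylation.

If the lower band shifts on ligation, it carries the tail, and the upper band should be read as trimmed. If the upper band shifts, the familiar length order applies. If neither shifts cleanly, or both do, check ligation efficiency and sequence the excised bands before naming them.

Calculate trimmed/(trimmed + intact) from unligated lanes, omitting halves, and compare the stages only after each has its own assignment.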